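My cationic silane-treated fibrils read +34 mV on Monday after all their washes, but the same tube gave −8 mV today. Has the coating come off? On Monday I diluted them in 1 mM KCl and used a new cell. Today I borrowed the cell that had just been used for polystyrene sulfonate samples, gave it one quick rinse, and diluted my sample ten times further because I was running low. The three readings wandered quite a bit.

Probably not. The likeliest cause is polystyrene sulfonate left in the cell. It binds strongly to cationic fibrils, and at a tenth of the concentration, a trace could reverse their charge. The extra dilution may also have left too little signal, which would explain the wandering, especially if you used water instead of KCl.

Take a fresh aliquot from the well-mixed tube and measure it in a new cell, at Monday's concentration in 1 mM KCl. Check the count rate, phase plot and pH, since an aminosilane loses charge as pH rises. Don't reuse today's dilution or return it to the tube. If you're too short of sample, make just enough for one fill, about 0.8 mL for a folded capillary cell.

A steady reading near +30 mV means you can carry on, keeping that cell for cationic samples. If it stays low at Monday's pH, check the instrument with a zeta standard. Only then would I suspect the stock, either through a contaminated pipette tip or through silane hydrolysing off in water, which can happen with uncured coatings. Nitrogen or silicon analysis of rewashed fibrils would show whether the coating is still there. If it has gone, cure the next batch or measure and use it fresh.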